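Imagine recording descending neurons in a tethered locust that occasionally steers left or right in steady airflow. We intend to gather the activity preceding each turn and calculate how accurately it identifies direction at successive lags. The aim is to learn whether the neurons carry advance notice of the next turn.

Model activity as a stationary, drift-free walk on positions 1 to N, with symmetric transition matrix P. A turn occurs when an independent gate opens with the walk at 1 (left) or N (right).

All positions are equally common, so Bayes' rule gives the probability of position x, k steps before a right turn, as P^k(x,N). For left turns it is P^k(x,1). The best aligned accuracy is therefore

A(k) = 1/2 + (1/4) Σₓ |P^k(x,N) − P^k(x,1)|.

This equals 1 at the turn and fades backward toward 1/2 as the walk forgets its position.

Now start from an arbitrary moment. In the limit of rare openings, position is forgotten before the gate opens, so Pr(next turn is right | x) = 1/2. The entire rise came from conditioning on the turn. How far real neurons follow this model is uncertain.

The test follows by removing that conditioning. Sample past-only windows at fixed intervals, decode the next turn on held-out blocks, and never select or group by lag. Infer prediction if this beats a no-signal baseline. Otherwise, report classification without a decision onset.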